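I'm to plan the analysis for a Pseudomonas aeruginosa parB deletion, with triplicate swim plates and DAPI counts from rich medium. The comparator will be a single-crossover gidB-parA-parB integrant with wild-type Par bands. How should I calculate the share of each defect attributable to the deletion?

Any such calculation assumes complete repair, and here that rests on an upstream sign. Those can stay normal when something downstream fails. Inhibitor-treated cytomegalovirus can bind cold cells normally yet be retained poorly when warm, possibly because cold binding captures only initial tethering.

My bands could overstate repair, so I'd understate the deletion's share. Integrants can keep segregation and motility defects despite normal-looking ParA and ParB, though this is unexplained and rests on one allele.

I need a restored native locus as comparator. I'll request sacB counterselection, with PCR and sequencing to exclude vector, duplication and deletion. Using matched growth phases and at least 5,000 cells per count, I'll divide the revertant's improvement by the gap between mutant and wild type, and attribute that share to the replaced region.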